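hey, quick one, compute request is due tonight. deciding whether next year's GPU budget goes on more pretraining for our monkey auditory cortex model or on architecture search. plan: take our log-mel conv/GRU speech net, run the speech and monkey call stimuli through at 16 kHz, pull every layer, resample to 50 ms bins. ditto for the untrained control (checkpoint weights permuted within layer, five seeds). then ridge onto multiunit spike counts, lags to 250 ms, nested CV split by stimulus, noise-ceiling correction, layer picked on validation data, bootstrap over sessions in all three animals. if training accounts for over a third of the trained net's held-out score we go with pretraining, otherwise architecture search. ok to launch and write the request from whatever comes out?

The budget rule depends on the gap between trained and control scores, so the important risks are those that affect one side unequally. Splitting by stimulus and selecting layers on validation data handle the obvious leakage. A shared noise ceiling largely cancels in the ratio. Sampling at 16 kHz removes call energy above 8 kHz, and 50 ms bins discard fine timing, but both networks face those limits, which mainly narrow the scope of the conclusion.

Permutation affects only the control, and it does more than erase learning. It preserves trained weight magnitudes while destroying the arrangement that kept them well behaved. GRU recurrent weights can grow substantially during training, and shuffling them can produce saturated gates or chaotic activity that barely tracks the sound. Any learned normalization gains and stored statistics will also no longer match their channels. A freshly initialized network usually has stable, fading memory and can provide useful acoustic features, so the shuffled network may score far below an ordinary untrained one.

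That damage would be counted as a benefit of training. As an illustration, a trained score of 0.50 against a healthy control at 0.40 credits training with a fifth, whereas a damaged control at 0.25 credits it with half and reverses the decision. Five seeds would share the bias, and ridge cannot recover lost stimulus information. Layer selection might soften the problem by falling back on early convolutional features, but would still miss whatever untrained recurrence contributes.

Launch with one change: base the one-third rule on five freshly initialized networks, using the original initialization scheme with any batch normalization statistics estimated from training stimuli. This needs only forward passes and the same regressions, so it should be feasible tonight. The request can then follow that result, as a rough guide to future returns. It is quite plausible that permutation would favor pretraining artificially, though whether it would cross the threshold is uncertain.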